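Uncleaved DNA can pass for cleavage product on a urea gel

When a salty reaction is mixed straight into urea loading buffer, heated and left to cool, some guanine-rich DNA strands fold despite 7 M urea. They stay folded in the gel and run as though they were shorter. This happens in selections for RNA-cleaving DNAzymes, where intact strands migrate with the expected product and can take over the pool. Trusting the gel to denature everything can cost you an entire selection. Experiments that identify shortened DNA by its position on a urea gel are at risk when the strands are guanine-rich or of unknown sequence, especially if the excised band is amplified.

Cations in the loading sample cause the folding. Ordinary carryover, around 25 to 50 mM sodium with 5 mM magnesium, is enough, and potassium, ammonium and lithium also support it. The fold depends on particular guanines and is probably a quadruplex, although not every guanine-rich strand forms it. Heating gives no lasting protection, because folding resumes within minutes of cooling. A band that needs metal ions or grows over rounds therefore does not prove catalysis.

Keep salt out of the loading sample. Have the gel ready, heat the sample at 90 °C for five minutes, and load immediately. For individual sequences, either omitting salt or loading immediately prevents the false band. A workable way to prepare reactions is to chelate the divalent metals with EDTA, ethanol-precipitate the DNA, and dissolve it in 7 M urea loading buffer without added salt.

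Skipping chelation and precipitation is the likely reason that folding strands take over a pool. A shortage of active catalysts could also contribute.

To check a pool, split one reaction and run your usual preparation beside a desalted, heated and immediately loaded sample, with size markers. A product band that fades while the full-length band grows points to folding. Before calling a selected band cleavage, confirm that both fragments exist, for example with a different label on each side of the cleavage site.

The effect is established for one family of related DNA sequences in 7 M urea. An RNA copy of one folding sequence gives no distinct fast band, but that does not clear other RNAs. Run the same check with other libraries, RNA pools or different denaturants.

If your pool contains genuinely cut strands, continue, keeping salt out and loading immediately. If intact strands account for the band, stop advancing that pool, and first try restarting from an early round with desalting and immediate loading.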